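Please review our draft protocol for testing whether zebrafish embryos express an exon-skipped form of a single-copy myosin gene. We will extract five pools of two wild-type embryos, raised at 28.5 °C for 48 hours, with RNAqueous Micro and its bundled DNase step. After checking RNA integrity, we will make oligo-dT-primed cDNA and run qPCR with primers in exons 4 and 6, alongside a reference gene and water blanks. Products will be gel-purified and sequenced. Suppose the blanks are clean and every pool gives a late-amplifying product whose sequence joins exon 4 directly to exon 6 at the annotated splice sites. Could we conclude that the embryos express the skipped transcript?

The conclusion would be wrong if an exon 4 to exon 6 junction could reach the sequencer without having been made by splicing in the embryos. Residual genomic DNA is the obvious candidate, since DNase treatment can be incomplete, the product appears late, and there is no control lacking reverse transcriptase. However, genomic DNA at this locus contains exon 5 and both flanking introns, so it cannot supply that junction. An intronless retrocopy could, but the gene is stated to be single-copy. A control without reverse transcriptase would therefore add little to what the sequence already shows.

Template switching during reverse transcription or PCR can delete internal sequence and imitate skipping. Such deletions generally occur between short repeats and have no reason to respect exon boundaries. The same join, exactly at the annotated donor and acceptor in five independent pools, is far better explained by the spliceosome. Amplification of another myosin is also conceivable in so conserved a family, but sequencing reads the flanking exons as well as the junction, and paralogs normally differ at least at synonymous positions.

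Carryover of an earlier amplicon would have the right sequence. Nothing in the protocol suggests an existing source of the skipped product, though, and contamination that reached every pool while sparing all the water blanks is unlikely.

The late amplification limits what can be said about quantity. It may reflect a rare transcript or inefficient copying of a region far from the poly(A) tail of a long myosin message, and PCR favors the shorter isoform. The result would thus establish neither the fraction of transcripts that skip exon 5 nor any function, but even infrequent skipping satisfies the question asked.

The risk of an artifact is small. With the stated results, it would be sound to conclude that 48-hour embryos express the skipped transcript, and the protocol can proceed as written.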